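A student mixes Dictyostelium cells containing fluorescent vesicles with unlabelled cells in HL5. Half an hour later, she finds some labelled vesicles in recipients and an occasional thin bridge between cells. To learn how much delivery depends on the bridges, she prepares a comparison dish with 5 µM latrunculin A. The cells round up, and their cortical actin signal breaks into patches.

**Has she shown that the bridges are gone?**

She has not. Dictyostelium forms nanotubes under this treatment, and 10 µM latrunculin B actually raises their abundance about 25-fold. Microtubules may sustain them when F-actin is disrupted.

**What belongs in her comparison dish?**

She should apply 50 µM cytochalasin D for 20–60 minutes at 22 °C and leave it in while measuring.

**How can she verify this sparsely tested treatment?**

She should image live cells in vehicle, latrunculin B, cytochalasin D and both, matching DMSO. Bridges should be plentiful with latrunculin alone and essentially absent wherever cytochalasin is present.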